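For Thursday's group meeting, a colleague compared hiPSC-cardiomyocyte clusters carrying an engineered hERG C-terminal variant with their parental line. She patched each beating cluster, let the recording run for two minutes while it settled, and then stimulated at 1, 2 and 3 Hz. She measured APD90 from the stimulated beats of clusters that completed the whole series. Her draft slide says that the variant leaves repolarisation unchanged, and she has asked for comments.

The conclusion is premature, chiefly because the opening two minutes went unanalysed. Driving a cluster can conceal an APD difference, probably by triggering each beat before a late-diastolic voltage difference has emerged.

Provided no holding current was applied, she should average ten or more successive stable beats from that period. She needs APD90, APD20, cycle length, peak upstroke velocity and the voltage immediately preceding the upstroke. Broader, slower-rising beats from a more positive take-off would suggest a diastolic effect, especially if stimulation removes the take-off gap. If the longer-APD line also beats more slowly, she should compare clusters of similar cycle length.

Requiring the whole series adds a second bias, because long-APD clusters are the least able to follow 3 Hz. She should restore every cluster captured at 1 Hz, compare the lines there and show capture by line and rate.

Both APD90 comparisons belong on the slide, corrected for two tests and labelled exploratory. How much pacing generally hides is unknown, so she should prespecify both for her next differentiation.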